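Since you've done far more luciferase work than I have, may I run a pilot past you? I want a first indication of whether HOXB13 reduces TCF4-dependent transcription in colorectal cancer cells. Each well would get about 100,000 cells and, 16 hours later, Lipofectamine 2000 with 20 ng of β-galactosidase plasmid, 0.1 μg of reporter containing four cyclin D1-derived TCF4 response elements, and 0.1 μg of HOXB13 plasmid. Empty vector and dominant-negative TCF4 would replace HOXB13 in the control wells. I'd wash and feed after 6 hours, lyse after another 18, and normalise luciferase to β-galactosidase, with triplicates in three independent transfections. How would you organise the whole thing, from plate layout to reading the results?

Four tandem TCF4 elements make an artificial promoter, so might it respond differently from a natural one? It might, but you're asking about TCF4-dependent transcription, and isolating that input suits a pilot.

I'd use 24-well plates, with triplicates of empty vector, HOXB13 and dominant-negative TCF4, plus untransfected blanks. Share one reporter/β-galactosidase master mix, keep total DNA equal and vary positions between runs. Subtract blanks, check that raw β-galactosidase is comparable, calculate each well's ratio and express triplicate means relative to that day's empty vector. Analyse log ratios paired by transfection, with n = 3. Dominant-negative TCF4 should lower the signal clearly. If HOXB13 consistently does too, you have your first indication.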